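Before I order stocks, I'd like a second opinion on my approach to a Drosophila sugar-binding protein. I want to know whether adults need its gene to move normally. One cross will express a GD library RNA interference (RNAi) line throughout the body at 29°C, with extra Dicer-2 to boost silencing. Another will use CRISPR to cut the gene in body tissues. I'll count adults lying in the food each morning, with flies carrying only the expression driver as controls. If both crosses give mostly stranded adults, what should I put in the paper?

A fly ends up stranded through the combined effects of losing your protein and anything else the reagent does. The count cannot separate them, even when two reagents agree. For the Drosophila gene pkm, strong RNAi and CRISPR in body tissues both leave adults stuck in their food, yet nulls, which inherit a disabled gene, lack that defect. Separate artifacts are the likely explanation, although the nulls might instead be compensating. If your gene behaves similarly, your paper would call it necessary when flies manage without it.

1. Start with the nulls, because they decide the claim and take several generations to make. Obtain two independent ones, or use germline CRISPR with four guides and keep frameshifting deletions. Confirm both by sequencing.

2. Raise them at 29°C beside both crosses and the driver-only controls. Invert the vials before adults emerge, so that immobile flies can be counted instead of disappearing into the food.

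3. If both nulls are stranded too, claim a requirement, ideally after restoring the gene and seeing movement return. If they move normally, report the gene as dispensable for this trait under these conditions. That leaves room for subtler functions.

4. To explain a mismatch, put each reagent into both null and wild-type backgrounds. In the former, count only true nulls, excluding flies with one working copy. Compare each group with its reagent-free siblings.

5. Read each reagent separately. Stranding that persists with no functional target is an artifact of that reagent. If it disappears, that suggests compensation or, for CRISPR, a side effect of cutting at sites the null has lost.

Order or begin making the nulls with your other stocks. Until they are scored, write only that the two reagents produce stranded adults.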